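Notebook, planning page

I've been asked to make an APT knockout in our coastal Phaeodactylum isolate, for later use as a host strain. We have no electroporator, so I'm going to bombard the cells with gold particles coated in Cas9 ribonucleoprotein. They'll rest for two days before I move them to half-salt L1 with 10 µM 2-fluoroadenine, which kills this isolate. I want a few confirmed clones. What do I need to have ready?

The plates need the most thought. My instinct is to use the drug alone, since a cell without APT seems to have no use for adenine. But fresh APT knockouts can depend heavily on added adenine to form colonies on 2-fluoroadenine, even at a dose that holds back wild type. That is known for electroporated cells of the reference strain after one day's recovery. My isolate, delivery and timing all differ, so I'll test it in the first run.

I'll divide one bombarded batch evenly between drug plates with 5 µg/ml adenine and drug plates without. A batch shot without guide gets the same split. After about two weeks, I'll count colonies and sequence both APT alleles in several.

More edited clones with adenine, alongside clean controls, means it stays. Matching yields make it optional. Control growth or unedited clones would send me to the drug batch and plating density, and wholly blank plates to delivery and viability.

If there's only enough material for one kind of plate, I'll use the one with adenine.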